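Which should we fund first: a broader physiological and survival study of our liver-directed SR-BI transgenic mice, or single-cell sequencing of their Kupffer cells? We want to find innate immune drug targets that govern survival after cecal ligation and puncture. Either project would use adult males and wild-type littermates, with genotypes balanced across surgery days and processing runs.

Batch effects would ordinarily top the list, but your balancing deals with them. The harder problem is that changing how one organ harvests a blood-borne resource can starve another. Cells anywhere may then reflect that second organ's failure.

For you, the resource is HDL cholesterol and the second organ is the adrenal. Kupffer cells respond to glucocorticoids, so sequencing could yield targets that merely report a hormone shortage.

Fund the physiology. Excess hepatic SR-BI can leave adrenals nearly lipid-free at rest, probably by drawing off their supply, and curb corticosterone in sepsis, with hardly any adrenal transgene expression. Include Oil Red O staining and 24-hour corticosterone, and run survival with and without steroids in both genotypes. Dose subcutaneously straight after surgery with 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate, then half as much daily for four days. Controls can suffer on steroids, so use each genotype's vehicle arm as its benchmark when deciding how much remains for immunity to explain.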